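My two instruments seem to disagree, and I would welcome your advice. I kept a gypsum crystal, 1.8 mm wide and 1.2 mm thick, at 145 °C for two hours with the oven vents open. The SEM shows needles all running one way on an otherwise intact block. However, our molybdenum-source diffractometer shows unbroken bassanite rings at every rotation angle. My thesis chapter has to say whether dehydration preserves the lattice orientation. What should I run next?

Reduce some fresh gypsum to micrometre grains, and only then heat it. Your block was probably thick enough to retain its own water, open vents notwithstanding, so that its core dissolved and recrystallized without alignment. Both instruments can be right, since the SEM sees the outer layer and the X-rays mainly see the core.

Take the fraction below 35 µm and spread it thinly for sixty minutes at 130 °C. Full conversion to bassanite removes 15.7% of the mass. Hold the powder in dry nitrogen until you can suspend it in absolute ethanol and drop it onto carbon-coated grids. Capture electron diffraction immediately on reaching each grain, and sample several grains at several places. Lingering can produce anhydrite or CaO, so index anything that changes.

You are looking for single-crystal bassanite patterns from porous grains that were single crystals beforehand. Those would support preserved orientation. In your chapter, give a separate conclusion for each size, and present trapped water as the likely cause. You can check it by looking through a piece heated at 100 °C for half an hour for cavities and jumbled fibres.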